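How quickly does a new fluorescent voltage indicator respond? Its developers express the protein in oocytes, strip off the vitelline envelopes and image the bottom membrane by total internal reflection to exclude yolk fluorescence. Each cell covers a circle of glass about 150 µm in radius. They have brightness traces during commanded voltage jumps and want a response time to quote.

Fitting these traces directly confounds indicator speed with membrane charging. Current reaches the footprint through a gap of height h, so resistance scales as 1/h and capacitance as radius a squared, giving τ ≈ ρCa²/(6h). With resistivity ρ = 0.8 Ω·m and specific capacitance C = 0.01 F/m², 5 nm gives roughly 6 ms, whereas 50 nm, still illuminated, gives 0.6 ms. Height therefore matters, and merely blocking adhesion adds little. Cushion clean glass with 750 kDa polyethylenimine, notwithstanding its charge (about 8.6 mg/mL in saline, 30 minutes, then rinse). Its thickness is unknown, so verify charging with di-8-ANEPPS.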